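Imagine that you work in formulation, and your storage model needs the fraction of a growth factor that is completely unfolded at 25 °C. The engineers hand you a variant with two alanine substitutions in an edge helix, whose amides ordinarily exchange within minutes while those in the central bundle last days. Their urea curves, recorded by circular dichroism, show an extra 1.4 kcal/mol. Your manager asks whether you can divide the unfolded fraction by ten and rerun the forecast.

Tenfold is probably your best case, and the fraction may hardly change. That edge helix contributes ellipticity but opens independently. Strengthen it, and a two-state fit can credit the whole molecule with a local improvement.

So measure exchange of the slowest bundle amides in both proteins, under matched EX2 conditions. Multiply your unfolded fraction by k_variant/k_parent, and give the model that number. We have too little evidence for any standard discount on CD. Also examine amides near the substitutions, and test storage directly, because local protection might still slow aggregation.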